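Plaque tests are meant to show whether a bacterium's CRISPR defence works. Yet a weakened defence can give no protection against phage while still rejecting incoming plasmids. Repeated rounds of infection probably overwhelm it, so a test that displays the intact system beautifully declares the partial one dead.

Likewise, hydrogenase enzymes on gels are stained using hydrogen. The few percent in an anaerobic chamber reveals some forms but leaves others blank, probably because they need more gas. In both cases, conditions adequate for strong performers turn "less" into "none".

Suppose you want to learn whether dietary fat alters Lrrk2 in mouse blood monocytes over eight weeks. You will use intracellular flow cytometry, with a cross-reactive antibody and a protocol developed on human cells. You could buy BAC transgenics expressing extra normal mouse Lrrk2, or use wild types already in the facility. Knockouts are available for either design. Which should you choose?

The assay earned its reputation on a different target, and a weaker one may fall beneath its threshold.

| Case | Detected | Liable to be missed |
|---|---|---|
| Plaques | Intact defence | Partial defence |
| Gels | Forms needing little hydrogen | Forms probably needing more |
| Flow | Human LRRK2 | Native mouse Lrrk2 |

Wild types could resemble knockouts on both diets, falsely suggesting that diet does nothing.

Choose the transgenics (JAX 012466). Native Lrrk2 is probably too sparse, as cultured mouse macrophages contain about one-fifth the human amount, so switching clones may achieve nothing. Here you strengthen the sample instead of changing the test: the transgene uses the native promoter and gives roughly human levels. Run knockouts every time, subtract their median from the matching transgenic population, and report the findings as overexpression.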